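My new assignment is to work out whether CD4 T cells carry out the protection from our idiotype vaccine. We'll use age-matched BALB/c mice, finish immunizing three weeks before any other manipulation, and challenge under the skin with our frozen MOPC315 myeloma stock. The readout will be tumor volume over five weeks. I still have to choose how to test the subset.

The obvious worry is that removing helpers would spoil priming, but immunization will be long finished before I touch them.

What bothers me more is treating "has this marker" as "is this cell" after adding something new to the animal. A marker's known distribution covers only the places people have checked, and beyond them I could be manipulating one population while naming another. Worm anatomists face this with a dye that fills three neurons in each of two species: the rows look alike, but probably aren't the same three cells.

My equivalent of the second species is the tumor. I wouldn't guess it from a plasma cell origin, but MOPC315 is reported to express CD4. Anti-CD4 can reduce its growth, probably by acting on it, though the evidence is slight and regulatory T cell loss might explain it. Injecting antibody could weaken both the defense and the tumor, leaving flat curves that I'd misread as "helpers not needed".

So I must allow for the depleting antibody hitting the myeloma too. I'll thaw the actual challenge stock and stain it with that clone, using Fc block, viability dye, isotype and splenocytes, then repeat on tumor from untreated mice. If both are negative, I can deplete. If either is positive, earlier dosing is unreliable because antibody lingers. I'll instead transfer negatively selected immune T cells, with or without CD4 cells, into naive mice, first checking that the full mixture protects.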